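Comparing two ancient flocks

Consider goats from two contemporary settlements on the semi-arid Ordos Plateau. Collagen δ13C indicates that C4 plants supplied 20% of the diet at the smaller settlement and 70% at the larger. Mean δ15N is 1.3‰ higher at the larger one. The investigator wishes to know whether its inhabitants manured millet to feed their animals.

Attributing the whole difference to manure assumes that wild C4 forage brings no extra nitrogen-15. Yet in northern China's dry grasslands it can be naturally enriched over coexisting C3 herbs by an amount, D, averaging about 2.3‰ and varying among species from roughly 1‰ to 5‰.

The quantity to interpret is therefore R = observed δ15N difference − D × (f2 − f1), where f is each flock's C4 fraction. Where forage nitrogen concentrations differ, f should be the fraction of nitrogen supplied by C4 plants.

Here wild forage predicts 2.3 × 0.5 = 1.15‰, leaving just 0.15‰. Once errors in D, diet and flock means are propagated, this cannot be distinguished from zero. Wild grazing is a sufficient explanation, although foddering is not ruled out. Even a firmly positive R would require weighing manuring against physiology and dry or dung-rich pasture.

Support for D is narrow, rests on modern leaves and varies between laboratories. Readers should repeat the calculation from negative values up to 5‰, measure local wild plants, and examine charred grain for independent signs of manuring.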